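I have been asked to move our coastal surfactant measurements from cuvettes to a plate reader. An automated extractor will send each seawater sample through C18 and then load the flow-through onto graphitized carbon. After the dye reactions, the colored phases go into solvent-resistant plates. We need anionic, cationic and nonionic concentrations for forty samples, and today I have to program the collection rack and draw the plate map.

The usual shortcut would be to send both eluates to one tube for more signal and half the wells, but that remixes compounds that spoil each other's assays. The anionics coming off C18 can suppress most of the color from the cationics coming off carbon. Those cationics also push up the cobalt thiocyanate result for nonionics. This happens during the dye reaction, so a different reader won't cure it.

I'll program two collection positions per sample, with each eluate dried and redissolved separately. Since the split between cartridges is imperfect, both extracts get all three assays. That makes six wells per sample before replicates, plus blanks for both cartridges and standards read in the same plate format.

My spreadsheet will multiply each blank-corrected concentration by its extract volume, add the two amounts for each class, and divide by the seawater volume.

I have no evidence yet on recovery with this extractor, so a mixed standard in salt water goes through first. I'll also reserve wells for extracts spiked with cationic standard to reveal leftover masking.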